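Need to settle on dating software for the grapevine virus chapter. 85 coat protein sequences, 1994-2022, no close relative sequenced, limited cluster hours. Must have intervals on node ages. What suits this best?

I'd use BEAST 2. It gives 95% credible intervals on node ages and roots the tree from sampling dates, so you need no outgroup. With 85 coat protein sequences, it should run in hours on a laptop.

First screen for recombinants with RDP, then check an IQ-TREE tree in TempEst. Grapevine viruses often have weak temporal signal, so this could save you wasted runs.

- Start with HKY plus gamma, partitioning third codon positions separately, an uncorrelated lognormal clock and a constant-size coalescent.
- Run two chains of 50 million steps, sampling every 5,000. Discard 10% and check in Tracer that they agree, with ESS above 200.
- Compare against a strict clock and a skyline prior to see whether the key ages hold.
- Summarise in TreeAnnotator using common ancestor heights.

If computing time is very tight, LSD2 within IQ-TREE gives approximate intervals in minutes, though on a single topology. It's also a cheap way to run 20 or more date randomisations. Let it search for the root itself, since root-to-tip regression, as used by TempEst or TreeTime, ignores shared ancestry and can misplace it.

If the real dates do no better than shuffled ones, use a broad rate prior from comparable plant viruses and state that the ages depend on it, or present the tree undated.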